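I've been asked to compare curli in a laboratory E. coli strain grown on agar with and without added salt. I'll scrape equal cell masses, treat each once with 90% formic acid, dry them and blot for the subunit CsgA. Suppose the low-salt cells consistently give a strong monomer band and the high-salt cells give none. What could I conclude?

I'd be inferring absence from a method that must first free its target. That is risky whenever surrounding material keeps the reagent out. Curli in gut tissue can sit in the well after one acid treatment, perhaps protected by debris, which is why those samples get three rounds of acid, freezing and lyophilization, and have their wells blotted.

Do I have anything comparable? These cells come straight off agar, with no host tissue, and cultured bacteria are exactly the material for which one round usually suffices. My positive comparison is also a culture of the same strain.

I could therefore conclude that growth on added salt lowers cell-associated CsgA below this blot's detection limit. I'll use the single treatment and read the bands in the ordinary way.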